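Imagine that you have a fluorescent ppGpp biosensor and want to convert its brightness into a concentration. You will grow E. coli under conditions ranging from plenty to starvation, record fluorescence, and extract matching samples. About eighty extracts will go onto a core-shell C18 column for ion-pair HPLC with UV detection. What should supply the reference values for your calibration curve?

Your sensor will inherit every error in its reference. On at least one column of this type, ppGpp splits after 30–50 injections. Don't discard it, because it reportedly manages about 250. Wash regularly with 50 mM EDTA at pH 8.0, if the column allows that pH, with mostly water before and after. The shape comes back.

But washing won't rescue your calibration. Basal ppGpp typically stays invisible, and induced ppGpp remains poorly resolved. So harvest about 5 OD600 units, run anion exchange separately, and calibrate against those values.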